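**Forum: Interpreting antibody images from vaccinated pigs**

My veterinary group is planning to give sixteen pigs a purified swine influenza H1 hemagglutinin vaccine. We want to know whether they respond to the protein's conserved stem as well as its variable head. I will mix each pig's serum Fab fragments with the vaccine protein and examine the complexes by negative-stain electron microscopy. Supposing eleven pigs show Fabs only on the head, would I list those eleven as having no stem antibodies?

**Best answer**

Before listing them that way, image those sera on a related hemagglutinin and repeat them on the vaccine protein.

The reason comes from HIV vaccine work. In rabbits immunized with the envelope trimer AMC011, imaging on AMC011 alone misses responses to its relatively conserved gp41 subunit. The related AMC009 trimer adds responses in a sizable minority of those animals. Whether pig sera on hemagglutinin behave this way is an open question, but if they do, you would be putting stem responders in the wrong column.

1. Choose a stable hemagglutinin trimer that conserves the stem site. Another H1 with about 85% amino acid similarity is a reasonable first try. Don't reject it just because your sera bind it weakly in ELISA.

2. Include every pig with an empty stem, which would be all eleven in your example. If only a few animals are affected, a spot check could easily skip them.

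3. Make two new complexes per pig, one with each protein. The repeat matters because, without it, you could credit the new protein for something that any second preparation would have found.

4. Use equal Fab input, purify both complexes the same way, and analyze equal numbers of particles. Otherwise, one protein gets a better chance to show a faint response.

5. Compare the new maps with the originals. If only the related protein adds sites, use both proteins for all sixteen pigs, and budget twice the Fab and imaging of a single-probe survey. If the repeat adds sites, try replicates or more particles first. If neither adds anything, keep the vaccine protein as your probe.

When you write it up, present each pig's observed sites as a minimum. Count stem binding on either protein as a response, and list the remaining pigs as "stem antibodies not detected with these probes."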